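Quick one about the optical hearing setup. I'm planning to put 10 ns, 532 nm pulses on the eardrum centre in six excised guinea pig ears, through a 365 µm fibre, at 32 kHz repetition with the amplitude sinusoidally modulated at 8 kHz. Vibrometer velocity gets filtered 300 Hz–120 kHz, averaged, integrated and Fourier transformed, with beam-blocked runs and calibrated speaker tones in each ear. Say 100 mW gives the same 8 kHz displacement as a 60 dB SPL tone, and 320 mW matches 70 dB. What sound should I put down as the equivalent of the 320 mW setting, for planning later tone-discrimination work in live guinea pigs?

Your two matches agree nicely: 3.2 times the power is about 10 dB in amplitude, so the 8 kHz response is linear. But matching displacement at one frequency gives an equivalent sound only if nothing else audible is present. That holds for a clean speaker tone, and a 32 kHz carrier would be safely ultrasonic for a human listener. Guinea pigs hear to roughly 50 kHz.

Your pulse train contains 8 kHz, the 32 kHz carrier, and sidebands at 24 and 40 kHz. With full modulation and a response proportional to pulse energy, each sideband is driven about as strongly as 8 kHz, and the carrier twice as strongly. The eardrum and ossicles will reshape those levels, but they would need to suppress them by tens of decibels to make them inaudible, which you can't assume. Integration also makes them look deceptively small, since equal velocity at 32 kHz gives a quarter of the displacement. Beam-blocked runs won't remove them, because they are real light-driven motion.

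The other transfer problem is that a living eardrum has circulating blood, which absorbs 532 nm strongly. If 320 mW is average power, that is roughly 300 W/cm² at the fibre tip, so heating is a serious concern, and the excised calibration may shift.

I'd record the setting as a complex sound with an 8 kHz component equivalent to 70 dB SPL ex vivo, plus probably audible components at 24, 32 and 40 kHz. Animals could use those as discrimination cues, especially as the sidebands move with modulation frequency. Read their levels from your velocity spectra and calibrate each against speaker tones at that frequency. For a pure tone, raise the repetition rate until the lower sideband clears the hearing range, say 80 to 100 kHz, then recalibrate and check heating before live work.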